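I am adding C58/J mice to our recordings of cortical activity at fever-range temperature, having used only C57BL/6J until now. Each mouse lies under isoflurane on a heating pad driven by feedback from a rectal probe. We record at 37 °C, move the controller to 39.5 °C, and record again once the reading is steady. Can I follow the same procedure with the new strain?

Most people would enter 39.5 °C as before, and that is right here. Strain matters when awake mice sit in air of a fixed temperature: C58/J needs about 33.5 °C and overheats at the 38.5 °C used for C57BL/6J, so new strains are worked up from several degrees lower. Your controller measures the anaesthetized mouse itself and cuts the heat as it reaches target, which already compensates for differences in heat production. Secure the probe, watch temperature and breathing as you normally do, and record when the reading settles.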